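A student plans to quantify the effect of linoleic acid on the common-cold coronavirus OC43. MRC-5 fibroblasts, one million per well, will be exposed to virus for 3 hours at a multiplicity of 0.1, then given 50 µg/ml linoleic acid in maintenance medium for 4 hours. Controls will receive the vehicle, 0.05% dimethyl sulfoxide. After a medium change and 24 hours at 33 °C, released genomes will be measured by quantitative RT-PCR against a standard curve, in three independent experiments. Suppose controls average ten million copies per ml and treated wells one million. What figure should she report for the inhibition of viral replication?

The arithmetic gives me one million over ten million, so a tenth remains. Before calling that inhibition, I want to know what else differs between the wells. The solvent is matched, and both sets receive virus before treatment, so initial exposure is the same. The medium change removes most of the free fatty acid, making interference with extraction or PCR unlikely, and any proportional error in the standard curve cancels in the ratio.

Cell damage wouldn't cancel. I make 50 µg/ml about 180 µM, which can stress cells when little albumin is present. To explain a tenfold drop by killing alone, though, treatment would have to remove roughly 90% of the producing cells, leaving an obviously ruined monolayer. This is a four-hour pulse on a dense fibroblast culture, in maintenance medium that usually contains some serum, followed by a day without the compound. Destruction on that scale seems unlikely to me. Even a 20% loss of cells would only move the inhibition per surviving cell from 90% to about 88%. A parallel viability reading on treated wells, infected and uninfected, would document this.

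Leftover inoculum is another thing that wouldn't cancel, because it adds to both readings. The medium is replaced for treatment and again afterwards, however, so free input virus should be greatly diluted. If roughly 100,000 copies per ml remained in each well, the corrected inhibition would be about 91%. That is a small shift, and it makes the uncorrected figure slightly conservative.

I would have her report 90% inhibition, a tenfold or 1 log10 reduction relative to vehicle, measured as released OC43 genome copies 24 hours after a four-hour treatment with 50 µg/ml linoleic acid. That wording matters because the assay measures genome yield, without counting infectious particles or identifying which stage of replication was affected.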